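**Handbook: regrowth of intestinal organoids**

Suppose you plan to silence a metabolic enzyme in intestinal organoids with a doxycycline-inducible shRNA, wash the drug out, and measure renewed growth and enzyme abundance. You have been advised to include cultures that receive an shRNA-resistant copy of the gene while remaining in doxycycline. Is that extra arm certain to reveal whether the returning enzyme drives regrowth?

No. Successful rescue shows that restoring the enzyme is enough, but failure leaves the cause open, since the construct may miss essential cells or do harm itself.

The concern comes from adult frataxin knockdown mice, whose weight and movement can improve off doxycycline while major tissues stay severely depleted. Findings vary between labs, and whether the drug contributes in organoids is unsettled.

1. **Induce knockdown, then divide matched cultures between washout and continued drug.** Include uninduced and drug-treated parental cultures. These provide reference values, though they cannot separate the two changes that washout makes.
2. **Give cultures remaining in doxycycline the resistant gene, empty vector or vehicle.** This is the essential comparison, because drug exposure stays fixed.
3. **Measure expression and aim for normal levels.** Excess protein could mask a benefit.
4. **Blot washout cultures when growth first resumes, beside continued-knockdown and parental cultures.** This checks whether recovery precedes the enzyme in your own system.
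5. **Compare growth and enzyme levels across arms.** Report washout regrowth as recovery after drug removal, and call the enzyme sufficient once transgene cultures recover in doxycycline while empty-vector cultures remain stalled.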